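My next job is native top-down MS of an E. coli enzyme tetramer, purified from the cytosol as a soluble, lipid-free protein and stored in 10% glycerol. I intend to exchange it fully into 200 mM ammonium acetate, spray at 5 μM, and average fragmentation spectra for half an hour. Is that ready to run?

I'm about to discard a stabilizer before a long acquisition, and routine cleanup can cost signal when the discarded ingredient was doing a job. With native membrane vesicles it would. They tend to aggregate, and their complexes must be freed from lipid. There, 5% glycerol steadies the spray and supplies mild supercharging, which probably suffices because they have far less lipid per protein than synthetic liposomes.

Both of those jobs require a membrane, and my tetramer has none. With no lipid to disperse and no vesicles to hold apart, I need no supercharger for release, and leftover glycerol would tend to broaden my peaks. The plan is ready. I'll exchange fully into 200 mM ammonium acetate and spray.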